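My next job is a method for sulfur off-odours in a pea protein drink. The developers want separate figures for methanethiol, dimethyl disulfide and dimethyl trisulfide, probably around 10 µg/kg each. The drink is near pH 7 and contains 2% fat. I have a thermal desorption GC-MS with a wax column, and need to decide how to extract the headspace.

Separate figures mean that these compounds must keep their identities on the way to the detector, yet one is a ready precursor of the other two. Whenever an analysis attacks more than it is supposed to, its by-products get entered under legitimate names. DNA footprinting has this trouble: the thymine replacement aminoallyl-dU breaks, for unknown reasons, in reactions aimed at other bases, and its fragments get read as theirs.

For me, the equivalent would be methanethiol arriving as polysulfide. I'd underreport the first, overreport the second, and send the developers after the wrong odorant.

I can't choose by coating alone, then. From fruit work, I know that steel-cored probes can miss methanethiol completely, carbon-containing ones included, and may raise polysulfide signals. Oxidation on steel is just a candidate explanation, and laboratories don't all get the same result. I'll start with a thin film and one glass-jacketed PDMS stir bar, suspended over 3 g in a 20 mL vial. They'll sit unstirred for 150 minutes at 40 °C and be desorbed together at 240 °C. Before trusting this in a protein drink, I'll compare times from 60 to 180 minutes and check that a lone 10 µg/kg methanethiol spike shows up without extra disulfide or trisulfide.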